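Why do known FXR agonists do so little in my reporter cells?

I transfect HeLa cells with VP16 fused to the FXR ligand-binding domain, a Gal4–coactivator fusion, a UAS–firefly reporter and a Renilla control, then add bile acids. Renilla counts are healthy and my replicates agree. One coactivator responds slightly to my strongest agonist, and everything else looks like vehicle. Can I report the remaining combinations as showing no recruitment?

That report could turn real interactions into false negatives. FXR partners with RXR, and this assay can need extra RXR even though Gal4 binds the DNA. Without it, weak agonists can look inactive, and even potent ones can miss a coactivator.

Repeat with and without untagged RXRα plasmid, titrating from about 5 ng per well of a 96-well plate and equalizing DNA with empty vector. Compare strong and weak agonists against each mix's own vehicle control. Keep the lowest dose that responds reproducibly. The evidence comes from one cell line, so let your pilot decide.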